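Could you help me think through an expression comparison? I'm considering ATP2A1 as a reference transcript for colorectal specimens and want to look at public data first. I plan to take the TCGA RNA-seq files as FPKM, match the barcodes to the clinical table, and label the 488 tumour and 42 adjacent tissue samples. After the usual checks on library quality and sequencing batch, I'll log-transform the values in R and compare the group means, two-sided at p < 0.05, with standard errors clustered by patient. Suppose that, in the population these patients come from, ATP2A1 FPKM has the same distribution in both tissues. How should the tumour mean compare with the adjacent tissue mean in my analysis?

I'll follow the transcript from tissue to test. It starts in a mixture of epithelium, stroma and muscle, some is lost to degradation and extraction, and the surviving reads are divided by gene length and library size. Differences in cell composition, or a few abundant tumour transcripts swelling the denominator, could shift FPKM. But your supposition concerns FPKM itself, so those effects are already included. To create a difference, TCGA's selection or processing would have to treat the tissues differently for this gene, and I see no particular reason to expect that after your quality and batch checks.

Next come labelling and transformation. The sample-type code in the barcode separates tumour from adjacent tissue, so I would keep it when joining to the patient-level table. Identical distributions stay identical after the same log transformation, and a common pseudocount keeps any zeros from being dropped.

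Could 488 against 42 bias the result? Each sample mean estimates its population mean whatever the group size, so the imbalance only affects precision. The standard error of the difference will be roughly 0.16 of the between-sample standard deviation, before allowing for pairing. Clustering handles the shared patients, and 42 adjacent samples should be enough for it to work reasonably well.

I therefore expect the two means to be about equal, differing only by sampling noise in either direction, with roughly a 5% chance of p < 0.05. To judge ATP2A1 as a reference, I would also look at the confidence interval, its abundance and its spread between specimens.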